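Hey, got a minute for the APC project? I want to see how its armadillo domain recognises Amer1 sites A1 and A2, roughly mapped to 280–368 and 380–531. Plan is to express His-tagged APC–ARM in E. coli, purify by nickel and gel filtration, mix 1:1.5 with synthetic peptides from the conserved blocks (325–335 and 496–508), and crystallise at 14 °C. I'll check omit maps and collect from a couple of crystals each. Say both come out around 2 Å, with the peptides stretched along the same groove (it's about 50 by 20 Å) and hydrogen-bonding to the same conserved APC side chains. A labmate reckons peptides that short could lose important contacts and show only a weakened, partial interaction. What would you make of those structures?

I'd read them as showing that A1 and A2 bind the same APC groove in a shared way. Your labmate's worry would matter if the peptides left much of the site empty or sat in it loosely. But an extended chain covers roughly 3.3 Å per residue, so yours span about 35–45 Å of a 50 Å groove. They're also the conserved blocks, and the longer regions just reflect coarse mapping. Flanking residues might add some affinity, but two different sequences are unlikely to find the same conserved side chains by accident. With clear omit density at 2 Å, you have the core recognition mode for both sites.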